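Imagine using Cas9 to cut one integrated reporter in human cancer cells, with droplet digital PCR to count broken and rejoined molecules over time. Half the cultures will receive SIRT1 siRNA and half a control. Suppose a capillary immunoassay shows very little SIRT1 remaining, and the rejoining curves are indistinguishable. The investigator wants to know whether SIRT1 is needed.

**1. Do these precise instruments show that SIRT1 is dispensable?**

No. Like a western, the capillary assay measures bulk protein. At an I-SceI break in human cancer cells, strong bulk depletion can leave substantial SIRT1 chromatin immunoprecipitation (ChIP) signal, with recruitment only lessened or delayed. Changing the nuclease and instruments supplies no evidence that this break is free of SIRT1.

**2. Which measurement is missing?**

The investigator needs ChIP for SIRT1 and its substrate mark H4K16ac next to the cut. Both groups should be sampled before cutting and repeatedly through about 48 hours, so that late recruitment is caught. Each crosslinked, sonicated sample supplies both the bulk check and the ChIP, which is normalized to input and compared with rejoining.

**3. What should the investigator report and do?**

The present wording should be "rejoining unchanged after knockdown, requirement unresolved". Upgrading it to "dispensable within assay sensitivity" takes clear control recruitment and none in depleted cultures at any time. The investigator should run the series, and answer persistent recruitment by first trying a knockout or degron with the same local readings.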